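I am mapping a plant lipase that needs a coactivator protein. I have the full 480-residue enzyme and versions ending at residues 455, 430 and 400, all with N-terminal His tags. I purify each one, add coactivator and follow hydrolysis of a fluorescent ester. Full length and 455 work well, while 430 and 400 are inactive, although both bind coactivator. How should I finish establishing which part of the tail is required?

Results like yours can arise in two ways. Residues 431 to 455 may really be needed for activity. Alternatively, the coactivator may act as a chaperone by covering a sticky patch. Longer constructs recover from being made alone because their tails recruit it, while shorter ones need it there from the start. Binding can survive in either case, and your full-length control would work in both. To tell them apart, you must make the truncations in the same cells as the coactivator.

1. Put each of the four constructs into a dual-expression vector with untagged coactivator. This step matters most.
2. Capture the complexes on nickel resin and gel filter, rejecting aggregates. If you see several stoichiometries, separate them by ion exchange and check masses by light scattering if you can.
3. Quantify both proteins against gel standards. Assay equal amounts of lipase, titrating in coactivator until the rate levels off, because weak complexes fall apart on dilution.
4. Alongside these, assay each lipase purified alone, with and without saturating coactivator.
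5. Run coactivator alone and a co-expressed catalytic mutant to exclude host esterases.
6. Divide each initial rate per enzyme by the full-length value for that preparation route, and collect substrate curves for everything active.

If 430 or 400 works only after co-expression, its missing segment is unnecessary for catalysis and probably assists assembly or recovery. If it fails both ways despite forming a soluble, unaggregated complex, the requirement is probably real. If no coactivator co-purifies, suspect binding or folding. Anything active both ways lacks only residues dispensable in vitro, though the plant may still need them.

Support for this mechanism is slim, and rescue may be incomplete. You can probe it by slowly heating lipase with zero to two equivalents of coactivator while recording scattering. Coactivator should postpone aggregation, and an unrelated protein should not.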